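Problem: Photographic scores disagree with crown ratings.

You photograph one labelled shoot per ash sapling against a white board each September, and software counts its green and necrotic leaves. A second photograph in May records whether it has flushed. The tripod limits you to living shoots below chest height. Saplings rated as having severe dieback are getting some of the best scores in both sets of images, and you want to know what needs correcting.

Most people first adjust the software's colour threshold. If a few hand counts agree with the software, look at which shoots were photographed. On a badly damaged ash, the low living growth is often a vigorous collar sprout. These can stay largely green and survive the winter even though the tree is highly susceptible.

To fix the scores, recover each shoot's leaf count and origin from the images or a return visit. Plot necrosis and survival against both, within each site and year. Put shoots with more than 20 leaves in their own class, moving that cutoff if your plots justify it. Recalculate using ordinary shoots, and report the vigorous class and the combined figure alongside. A tree represented only by a vigorous sprout has no comparable shoot score, so rely on its crown rating. Next season, raise the camera to reach branch tips.

The evidence for this sprout effect is limited and may not apply to weak sprouts, so confirm the difference in your own images.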